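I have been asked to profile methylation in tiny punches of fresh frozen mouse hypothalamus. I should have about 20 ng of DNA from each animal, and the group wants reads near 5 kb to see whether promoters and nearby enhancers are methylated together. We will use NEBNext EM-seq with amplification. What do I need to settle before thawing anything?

I have too little DNA for native nanopore sequencing, so everything depends on getting enough long, amplified library. My reflex would be the kit's denaturation, 20% formamide at 85 °C. But long fragments at low input give more library with about 67% at 80 °C, and I would probably blame a thin default library on punch size.

That advantage is established for roughly 1–50 ng of human cell-line DNA, and the recipe works on fresh frozen tissue too. My species differs, but the chemistry, amount and length all fit. I won't accept formalin-fixed blocks as replacements, since they give libraries of only about 1 kb.

At the bead cleanup following TET2, I'll recover the DNA in 6.6 µL of elution buffer and add 13.4 µL of formamide. It gets 10 minutes at 80 °C and an immediate chill. APOBEC stays active once formamide is diluted to around 13%, so I need no intervening cleanup. I'll add its reagents directly and keep the full 100 µL reaction volume.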